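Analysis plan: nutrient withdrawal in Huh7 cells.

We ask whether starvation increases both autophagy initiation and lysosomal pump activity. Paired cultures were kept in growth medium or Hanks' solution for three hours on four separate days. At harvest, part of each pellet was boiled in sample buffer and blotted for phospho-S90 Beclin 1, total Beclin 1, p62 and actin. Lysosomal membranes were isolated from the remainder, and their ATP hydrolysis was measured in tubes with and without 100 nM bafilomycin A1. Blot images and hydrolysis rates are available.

**Choice of reference.** Fed cultures will serve as the baseline. A fed sample becomes unsuitable for this purpose when its living cells are incubated with bafilomycin, as in a standard flux assay of 100 nM for 3 hours. That exposure can itself induce S90 phosphorylation, apparently through oxidative stress, and make starvation look weaker. In our design, the inhibitor met only isolated membranes after harvest. It could not have affected the boiled samples, so we will make the standard comparison without an antioxidant control or drug correction.

**Procedure.**

1. We will select unsaturated exposures, subtract local background, and compare each starved sample with its fed partner on the same blot.

2. For every lane, we will calculate P as phospho-S90 intensity divided by total Beclin 1 intensity. This separates a change in phosphorylation from a change in protein abundance.

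3. The primary outcome will be P(starved)/P(fed) for each day. If a fed band cannot be distinguished from background, we will describe the response without assigning a fold change.

4. We will normalize p62 to actin and compare it within each pair. A decrease will be taken as support for increased autophagic degradation, bearing in mind that synthesis also affects its level.

5. Vacuolar ATPase activity will be the hydrolysis rate without inhibitor minus the rate with inhibitor, expressed per milligram of membrane protein. We will form a starved-to-fed ratio for each day.

6. For each outcome, we will average the four log ratios, calculate a 95% confidence interval using the t distribution, and convert back to fold changes. Individual days will also be plotted.

**Interpretation.** A primary ratio above one, with an interval excluding one, will be reported as starvation-induced S90 phosphorylation. A parallel rise in pump activity will be described as an association, since this design does not test whether one causes the other.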